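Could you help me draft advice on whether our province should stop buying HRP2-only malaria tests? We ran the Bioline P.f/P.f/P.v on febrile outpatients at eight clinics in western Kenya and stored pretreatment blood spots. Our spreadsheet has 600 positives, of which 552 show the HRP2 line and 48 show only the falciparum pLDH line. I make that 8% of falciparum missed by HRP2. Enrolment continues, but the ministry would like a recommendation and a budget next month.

First, recode those 48 results as "malaria positive, species unresolved". Keep them in overall positivity, but do not count them as falciparum, even provisionally. The falciparum pLDH line (T2) can react with P. malariae and P. ovale, both of which circulate in Kenya, and T2 alone appears to be their usual pattern. Your 8% could largely consist of other species.

Then proceed in this order.

1. Keep recording each line separately and collecting spots before treatment. Code the HRP2 line (T1), with or without T2, as falciparum, and T3 alone as vivax. Neither excludes coinfection, and negatives can conceal malariae or ovale. Ignore line strength when assigning species.

2. Have clinics treat unresolved patients promptly under national guidelines, covering possible falciparum.

3. Test the 48 spots by PCR for all four species. Investigate hrp2/3 deletions only in confirmed falciparum, and recall ovale patients for assessment for relapse prevention.

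4. While waiting, estimate the falciparum share of T2-only results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. If F were 560, M 35, O 12 and d 0.015, only about one in six would be falciparum.

5. Check those coefficients locally. The evidence is thin, especially for ovale, and other laboratories report mixed results. Run PCR on samples with the other patterns too, including negatives, and tabulate pattern against species. Calculate T2 specificity for each non-target species separately, since pooling can hide a failure. WHO panel scores based on falciparum and vivax cannot answer this question.

6. Base the purchasing advice on confirmed falciparum. If PCR misses the deadline, report falciparum positivity using both 552 and 600 as numerators, and tell the ministry that deletion prevalence is still unknown.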